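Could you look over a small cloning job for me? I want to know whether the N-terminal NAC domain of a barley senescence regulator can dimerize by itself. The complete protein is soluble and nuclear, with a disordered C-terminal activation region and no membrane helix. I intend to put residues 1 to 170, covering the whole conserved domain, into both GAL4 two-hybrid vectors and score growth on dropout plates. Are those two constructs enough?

Yes, those two constructs address your question. Place each GAL4 domain at the N-terminus, add a stop after residue 170, and verify the junctions. Cotransform the pair, then set up each construct with the opposite empty vector and with an unrelated protein. Plate several transformants under histidine and adenine selection, and confirm both fusions on a blot. Growth confined to the NAC pair supports self-association. If you need to show that the complex is specifically a dimer, measure the mass of the purified domain in solution.

There is a circumstance in which I would question cutting back a NAC. The lettuce family member LsNAC069 ends in a membrane anchor, and removing that region abolishes real interactions. For a relative built that way, which might be equally sensitive, I would compare preys with and without the anchor before believing a negative.

Your barley protein has no anchor to lose, and you are asking what its N-terminal domain can do alone. Go ahead and clone residues 1 to 170 into both vectors.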